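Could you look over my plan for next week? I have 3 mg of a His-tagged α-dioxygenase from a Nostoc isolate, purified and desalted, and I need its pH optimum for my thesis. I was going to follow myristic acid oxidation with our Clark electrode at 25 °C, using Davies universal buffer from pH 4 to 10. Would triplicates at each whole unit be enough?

Triplicates are reasonable, but change the buffer first. Davies mixture contains phosphate, which can severely depress α-dioxygenase activity. You could lose around ninety percent of your rate and see a sharp optimum where the enzyme really has a broad one. Normalizing won't reliably help, because suppression can differ along the curve.

For 100 mL of each 0.2 M stock, weigh out 1.64 g anhydrous sodium acetate (pH 4–6), 2.42 g Tris base (pH 7–9) or 1.50 g glycine (pH 9–10). Adjust the first two with HCl and glycine with NaOH, at 25 °C, and use them at half strength.

Begin with Tris at pH 7, including 2 mM myristic acid and 1% Triton X-100. Then cover the range, verifying pH at both ends of each reaction. Run pH 9 in both Tris and glycine, and show any difference without averaging it. Recheck a sharp maximum in another buffer, and allow for poor substrate solubility in acid.

Skip PIPES, HEPES and MOPS initially. This advice rests on few enzymes, so you can admit any buffer that matches these rates at the same pH values.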